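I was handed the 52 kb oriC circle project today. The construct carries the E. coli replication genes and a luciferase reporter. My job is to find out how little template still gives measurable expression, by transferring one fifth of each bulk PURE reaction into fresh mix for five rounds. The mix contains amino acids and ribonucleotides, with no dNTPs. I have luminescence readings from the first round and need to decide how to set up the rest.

Could smaller circles overrun these transfers? That happens in replicating series, where large circles probably break and religate into shorter ones that copy faster. For a short series of that kind, I would try 8% dextran to limit their formation before resorting to droplets.

But my mix has no dNTPs, so nothing gets copied. Any shortened circle would simply be diluted along with its parent. I'll use ordinary tubes and the existing mix, calculate template as the starting concentration divided by 5^n after n transfers, and subtract each round's initial luminescence to account for carried-over luciferase.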